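Picture two short DNA duplexes, each carrying one hydroxymethylcytosine. In one, the cytosine on the opposite strand is methylated, and in the other it is plain. An antibody against hydroxymethylcytosine can bind the first and almost ignore the second. Nobody knows why, but evidently equal amounts of a target needn't give equal signals when its surroundings differ.

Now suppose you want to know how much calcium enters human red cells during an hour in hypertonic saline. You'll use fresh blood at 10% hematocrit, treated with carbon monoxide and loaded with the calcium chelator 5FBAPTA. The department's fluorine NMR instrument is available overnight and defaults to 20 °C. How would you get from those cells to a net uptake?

You need one detector to report all of a substance, whatever company it keeps. Anything that responds weakly will be booked as missing. Your readily detected duplex corresponds to the dissolved calcium complex at 5.8 ppm. Your overlooked duplex corresponds to that complex when it is, we think, attached to hemoglobin. The physical explanation needn't be shared. Here the line broadens until, at 20 °C, you can't tell it from baseline, and you could understate uptake by roughly a third.

With DNA you can separate the strands. Here you make the associated form visible and count it. Wash the cells in calcium-free saline, break them by freezing and thawing, and record relaxed spectra at 37 °C. Add the broad peak near 7.3 ppm to the one at 5.8, and divide by the total area, including free chelator at zero. Multiply by chelator per liter of cells, subtract the starting value, and compare the hour's gain with isotonic controls.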